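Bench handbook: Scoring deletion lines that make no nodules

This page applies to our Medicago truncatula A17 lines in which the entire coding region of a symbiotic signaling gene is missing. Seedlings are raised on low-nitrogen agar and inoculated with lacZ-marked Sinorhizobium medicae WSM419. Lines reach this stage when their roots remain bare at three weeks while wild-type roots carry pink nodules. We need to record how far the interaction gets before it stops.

Most people would stain the roots and look for the first missing step, and that is correct here. Retesting with another strain matters when a partly working allele meets a suboptimal partner, which can exaggerate an early defect. These lines have no residual gene function, and WSM419 already suits A17 well.

1. Treat mutant and wild type with one bacterial suspension, so that both get the same dose and the controls confirm that it is viable.

2. Stain with X-gal at about day 3 and score curls and threads separately. This distinguishes failure to trap bacteria from failure to admit them.

3. Search for primordia at about days 4, 10 and 18, and recheck infection each time. The later looks separate a block from a delay.

4. Omit nodule sections and fixation assays if the roots stay bare, because there is no nodule tissue to examine.

5. Log the earliest failed step as the point of arrest with WSM419. An early block leaves any later roles of the gene untested.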